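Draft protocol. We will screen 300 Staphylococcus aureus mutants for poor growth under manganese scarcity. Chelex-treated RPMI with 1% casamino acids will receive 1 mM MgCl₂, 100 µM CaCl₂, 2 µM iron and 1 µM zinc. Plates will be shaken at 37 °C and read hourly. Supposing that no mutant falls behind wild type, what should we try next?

Comments. Chelex also strips magnesium and calcium, but you restore both, so that is no concern.

Look instead at what else could meet the need you are creating. A deprived group may be provisioned by its surroundings. Unfed frog larvae in apparently clean water can still fill their guts, possibly with microbes or debris, so withholding food doesn't guarantee fasting.

Your unintended provision may be iron. As little as 1 µM can rescue a mutant sensitive to manganese scarcity, probably by serving in the same enzymes. This is known for only one gene, but you could be discarding real hits. Before trying more mutants:

1. Preculture overnight with manganese, iron and zinc all omitted, keeping magnesium and calcium.
2. Dilute 1:100 into that base alone, with each metal separately at 1 µM, and with all three.
3. Keep mutants that lag in the base and recover with manganese, even if iron also rescues them.
4. Establish specificity by testing whether deleting the manganese importers worsens the defect, relative to the importer-deficient parent.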